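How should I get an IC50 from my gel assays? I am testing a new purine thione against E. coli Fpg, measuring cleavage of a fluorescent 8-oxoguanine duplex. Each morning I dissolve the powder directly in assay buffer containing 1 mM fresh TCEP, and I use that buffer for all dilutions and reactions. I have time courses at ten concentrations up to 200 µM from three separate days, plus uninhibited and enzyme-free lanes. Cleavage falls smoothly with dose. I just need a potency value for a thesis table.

Best answer: Fit an ordinary dose-response curve to your initial rates and report the IC50 with the assay conditions.

Thione potencies against zinc-finger enzymes can mislead when the compound has sat in DMSO and formed a disulfide, which then oxidises the zinc-bound cysteines. Your compound goes straight from powder into at least fivefold excess TCEP and stays there. That keeps it reduced, so you have no reason to credit the curve to a disulfide from storage.

1. Subtract the gel background and calculate the fraction cleaved in each lane as product divided by the sum of product and remaining substrate. Correct for cleavage in the enzyme-free lanes.
2. Plot that fraction against time and take the slope of the early, linear portion, ideally before about a fifth of the substrate is used.
3. Express each slope as a percentage of the uninhibited rate from the same day.
4. Fit each day separately to activity = bottom + (top − bottom)/(1 + (c/IC50)^h), where c is the compound concentration and h is the Hill slope.
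5. Inspect the residuals and check that your concentrations cover both sides of the midpoint. If the lower plateau is poorly defined, say so and state any constraint you imposed. If activity never falls to half, report the IC50 as above 200 µM.
6. Average the three log IC50 values, calculate their confidence interval, and convert back to concentration. The days are your independent replicates, so do not count individual lanes as separate experiments.
7. Put the enzyme and substrate concentrations, temperature, any preincubation time, buffer and TCEP concentration in the table legend, along with how you dissolved the compound.

Label the value as an IC50, since it depends on those conditions and does not by itself give a binding constant or mechanism. That is all your table needs.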